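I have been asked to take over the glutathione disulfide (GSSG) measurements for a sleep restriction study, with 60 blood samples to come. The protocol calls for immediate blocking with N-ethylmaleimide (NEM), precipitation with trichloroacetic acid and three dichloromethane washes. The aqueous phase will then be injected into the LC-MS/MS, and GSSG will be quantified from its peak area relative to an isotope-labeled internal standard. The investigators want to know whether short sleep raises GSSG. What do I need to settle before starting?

The dichloromethane makes me pause, because I remember that it causes trouble in DTNB cycling assays. With yeast glutathione reductase and extract making up about a third of the reaction, it costs around half the rate, and samples can read low against unextracted standards. For that assay I would wash three times with five volumes of octanol and put the standards through the same treatment.

My samples, however, go into a mass spectrometer. The number I report is a ratio of peak areas, and no reductase is involved at any stage. Dissolved solvent is only the probable cause of the slow cycling, with residual NEM or acid as other candidates, but I do not have to resolve that. Whichever it is, my measurement has no enzyme rate for it to lower.

Changing solvent would mean revalidating the preparation for no benefit. I will block promptly, add the internal standard as specified, and run the usual calibrators, blanks and quality controls. I am keeping the dichloromethane washes as written.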